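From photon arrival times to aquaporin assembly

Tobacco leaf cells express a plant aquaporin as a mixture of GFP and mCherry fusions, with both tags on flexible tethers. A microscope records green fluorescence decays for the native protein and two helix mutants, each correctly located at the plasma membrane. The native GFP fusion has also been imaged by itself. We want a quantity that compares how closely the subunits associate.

An excited donor on variant v decays at rate a(v), so τD(v) = 1/a(v). An acceptor adds transfer rate k, giving τDA(v) = 1/[a(v) + k]. The transferred share is therefore

E = k/[a(v) + k] = 1 − τDA(v)/τD(v).

Substituting the native baseline yields 1 − (1 − E)τD(v)/τD(native), which equals E only when baselines match. Yet distant mutations can accompany baseline shifts rivaling the quenching itself, despite correct localization. Their prevalence is unknown. Hence, measure every variant's GFP fusion alone in each session, and use amplitude-weighted lifetimes for multiexponential decays.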